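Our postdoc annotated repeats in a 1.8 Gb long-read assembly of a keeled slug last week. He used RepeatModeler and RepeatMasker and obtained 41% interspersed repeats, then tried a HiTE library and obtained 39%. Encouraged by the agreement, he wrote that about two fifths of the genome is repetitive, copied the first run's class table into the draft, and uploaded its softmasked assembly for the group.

Both libraries target interspersed elements, so their agreement says nothing about long tandem arrays, most of which could still be unmasked. He should hardmask the interspersed hits in a scratch copy and run Tandem Repeats Finder there with `2 7 7 80 10 50 500 -d -h -l 10`. The revised total is the fraction of the assembly covered by either tandem or RepeatMasker intervals, counting each base once. The shared softmask needs rebuilding from that union. His table should also show both pipelines' class percentages, which may differ widely despite the close totals.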